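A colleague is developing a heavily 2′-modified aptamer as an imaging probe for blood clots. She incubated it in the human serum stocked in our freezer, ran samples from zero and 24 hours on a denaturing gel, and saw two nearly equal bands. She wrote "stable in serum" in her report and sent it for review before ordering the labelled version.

Most people would start with that overnight check, but another person's serum could destroy the probe over ten times faster. She should test at least three separate human sera that have not been heat-inactivated, sampling from five minutes onward at 37 °C. A clinically validated aptamer with similar chemistry and matching PEG status belongs alongside it in each. She should then divide the probe's half-life by that reference's, serum by serum. As a provisional rule, labelling is justified if the ratio reaches 1 in the harshest serum and the probe outlasts the imaging window in the others.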